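Six days into treatment with an inhibitor of the enzyme MTAP, some cancer lines are growing happily while a reference line has already faltered. By day twelve they prove highly sensitive too, having possibly compensated for a while.

Yeast nearing the end of growth need hours to carry the dye FM4-64 to the vacuole, their digestive compartment, and nobody knows why. Viewed as early as growing cells would be, they can seem to have fragmented vacuoles. Both errors treat an unfinished process as a final state.

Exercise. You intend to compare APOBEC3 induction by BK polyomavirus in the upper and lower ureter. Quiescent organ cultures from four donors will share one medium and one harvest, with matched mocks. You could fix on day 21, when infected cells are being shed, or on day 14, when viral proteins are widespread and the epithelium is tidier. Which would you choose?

Solution. The earlier date relies on a fast indicator, which cannot certify that slower processes have finished. Viral protein resembles the reference line, and the tissue's response resembles dye still travelling. Both regions could look negative and be wrongly declared equally unresponsive.

Choose day 21. APOBEC3 in intact urothelium accompanies the destructive late stage, and can be almost undetectable a week earlier. Shedding is no reason to hurry, because infected cells remain plentiful and extrusion sites are where the signal develops. Verify extrusion in both regions at several levels, then score the virus-negative neighbours, which account for most positive cells, separately against mocks.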